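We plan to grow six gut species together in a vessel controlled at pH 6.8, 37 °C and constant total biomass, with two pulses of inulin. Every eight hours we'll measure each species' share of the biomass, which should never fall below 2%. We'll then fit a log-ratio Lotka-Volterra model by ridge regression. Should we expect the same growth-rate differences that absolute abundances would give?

The usual fear with log-ratios is a species dropping to zero, but your 2% floor removes that.

More to the point, your model replaces a real quantity, total load, with a constant. When such a substitution is wrong, the adjustable terms bend to make up for it. In gut communities whose load swings widely, with a mean-scaled variance near 1, growth rates can lose all agreement with an absolute fit, probably because they absorb the omitted effect. Interactions hold up fairly well, although they are the terms that load multiplies, and perturbation effects hold up best.

All of that requires a total that moves, and your vessel holds it still. Divided by its mean, your load is 1 throughout, exactly as the model assumes, so scaled abundances and shares are the same numbers. Expect close agreement. Take the steadiest species as your reference, fit as planned, and report growth rates as differences from it.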